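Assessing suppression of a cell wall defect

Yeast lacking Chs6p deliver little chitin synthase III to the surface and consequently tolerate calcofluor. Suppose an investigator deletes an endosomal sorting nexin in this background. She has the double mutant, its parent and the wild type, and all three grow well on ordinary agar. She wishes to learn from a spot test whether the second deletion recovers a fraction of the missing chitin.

Use synthetic complete agar with about 50 µg/mL calcofluor, adding potassium phosphate, pH 7.0, to 70 mM beforehand so that the dye does not precipitate. Compare dilutions with those on dye-free plates. This medium reportedly increases chitin synthesis and can expose partial recovery that YPD conceals at the same dose. Doubling the dose on YPD is a poor substitute, since trafficking mutants may then fail without having gained chitin. Few strains underpin this recommendation, so calibrate with a known weak suppressor and a nonspecific sensitivity control, and confirm recovery by assaying chitin.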